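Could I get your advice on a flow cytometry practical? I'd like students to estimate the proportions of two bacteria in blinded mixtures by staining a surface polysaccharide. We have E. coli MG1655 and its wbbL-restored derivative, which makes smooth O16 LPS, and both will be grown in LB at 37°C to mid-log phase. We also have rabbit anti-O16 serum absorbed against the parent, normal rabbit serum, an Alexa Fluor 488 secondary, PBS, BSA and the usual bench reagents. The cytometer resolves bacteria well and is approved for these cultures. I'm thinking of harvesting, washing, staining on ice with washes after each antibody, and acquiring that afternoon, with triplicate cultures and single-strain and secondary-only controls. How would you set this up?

Your strains and serum should give a clear separation. Absorption against the parent ought to remove most antibodies to shared surface antigens, and the parent-only and secondary-only tubes will reveal remaining background. Debris or unstained smooth cells could be counted as MG1655, but your cytometer resolves bacteria well, and the pure O16 sample will show how many events fall into the negative gate.

The risk I would take seriously is agglutination. Whole rabbit antiserum against a dense, repeating antigen can bridge smooth cells, even on ice, and pelleting presses them together. A clump of ten then counts as one positive event or falls outside your gate, while the parent cells still count individually. Students would see two convincing populations and conclude that the mixture contained fewer O16 cells than it did. Your single-strain controls could still look nearly 100% and 0% positive, and triplicates would share the error. Pulse-shape gating would not recover the missing cells.

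I can't tell how strongly your serum will do this at staining concentrations. Unequal recovery of rough and smooth cells during washing could also skew the proportions. A known mixture would expose either problem, and varying the serum helps distinguish them, because agglutination should change with dilution and raise the scatter of positive events, whereas ordinary washing losses should stay fairly constant.

Keep your workflow, using PBS with 1% BSA, but titrate the antiserum before class on a 50:50 mixture made from OD-matched cultures. Try twofold dilutions from 1:100 to 1:3,200 at about ten million cells per mL, with normal rabbit serum as the negative comparison. Choose a dilution that separates the populations, leaves scatter like that of the normal-serum sample and returns close to half positive, allowing for OD being an approximate cell count. Then have the students stain their blinded mixtures at that same dilution and cell density.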